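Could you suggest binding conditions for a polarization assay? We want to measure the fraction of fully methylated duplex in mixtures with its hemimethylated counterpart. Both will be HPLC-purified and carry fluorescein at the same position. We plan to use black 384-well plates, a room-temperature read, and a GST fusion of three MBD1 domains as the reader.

Free dye is the usual worry, but HPLC purification should have dealt with that. I would think harder about having several binding units on one molecule. Linking units can strengthen their weak attraction to whatever the targets share, until the one difference hardly counts. Your duplexes share a charged backbone, which three domains probably grip well regardless of methylation. In an ordinary buffer, very different mixtures could then read alike.

Without competitor DNA, tandem GST-MBD1 can show essentially no methylation preference at 150 mM NaCl. Start at 400 mM NaCl with 1.5 µM reader and 10–20 nM probe, in 20 mM HEPES, pH 7.4, with 0.5 mM each of EDTA and DTT.

Results differ between labs, so check with your own duplexes. Titrate reader against each at several salt concentrations from 150 to at least 400 mM, going up to several micromolar because salt weakens binding. Choose a condition that separates the curves widely while the fully methylated probe still approaches saturation.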